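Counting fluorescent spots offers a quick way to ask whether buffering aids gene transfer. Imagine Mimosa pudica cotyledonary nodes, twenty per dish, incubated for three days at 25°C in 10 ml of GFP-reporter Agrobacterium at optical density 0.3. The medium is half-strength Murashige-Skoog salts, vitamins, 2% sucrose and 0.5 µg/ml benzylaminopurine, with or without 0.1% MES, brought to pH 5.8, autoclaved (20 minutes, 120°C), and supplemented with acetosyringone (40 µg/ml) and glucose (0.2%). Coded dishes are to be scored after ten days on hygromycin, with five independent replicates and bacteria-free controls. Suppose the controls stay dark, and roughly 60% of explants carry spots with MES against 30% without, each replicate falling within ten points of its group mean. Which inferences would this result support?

What makes a spot? We are detecting green emission, which could come from plant GFP, wounded tissue or bacteria expressing the reporter. The dark controls dispose of ordinary wound fluorescence, though they cannot test bacterial glow or infection damage. With no gene transfer at all, we would expect mostly dull, broad-spectrum fluorescence over browned tissue, or a surface film if the reporter leaked in bacteria. To explain our result, those would have to pass for discrete GFP spots on an extra three explants in ten. With a normal plant expression cassette, that is much less likely than transformed cells, and a look at high magnification through a second filter would check it.

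Next, could autoclaving simply give the two media different starting pH values? Unbuffered medium commonly shifts by roughly a few tenths of a unit, usually downward. From 5.8, that leaves us around the range that suits acetosyringone induction of the virulence genes, so it is unlikely to halve transfer. We then have three days of bacteria and wounded tissue metabolizing sugar and ammonium in barely buffered liquid, which can push pH considerably further. Our 0.1% MES is about 5 mM and should matter mainly there. Any protection during autoclaving is also part of the practical benefit of buffering.

Finally, the replicates run from about 50 to 70% with MES and 20 to 40% without, so the groups are clearly separated.

We can reasonably infer that MES roughly doubles the proportion of explants showing reporter expression under these conditions, most likely because steadier pH improves gene transfer, and we should keep it in the medium. The result does not identify which step benefits, or establish stable integration or a doubled yield of transgenic plants. Measuring pH through cocultivation would test the proposed mechanism, while regeneration and inheritance would establish stable transformation.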